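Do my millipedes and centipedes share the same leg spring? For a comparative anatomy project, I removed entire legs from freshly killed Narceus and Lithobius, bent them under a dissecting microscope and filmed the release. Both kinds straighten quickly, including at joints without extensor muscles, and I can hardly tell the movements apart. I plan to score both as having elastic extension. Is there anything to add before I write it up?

Scoring them now could give two different mechanisms the same label. Your videos establish that neither leg needs the trunk. However, where the coxa narrows strongly, a severed leg can hold its hemolymph without a clot or ligature. Bending squeezes that fluid, and the resulting pressure drives the leg straight. This appears to happen in some millipedes, whereas stone centipedes can achieve much the same speed with an elastic joint membrane.

Work through the following for each species. Use fresh material in buffered saline, killed with ethyl acetate vapor so that the muscles are slack, and avoid ethanol fixation, which shortens them. Look at the coxal opening first, keep your bends comparable and film everything.

1. Record a leg on the body, both at rest and while you raise trunk pressure.
2. Take it off with the coxa undamaged and flex it several times. Note the sequence, because fading speed may reveal escaping fluid.
3. Trim away the coxa and flex again. A leg that relies on retained fluid should slow abruptly, perhaps tenfold or more.
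4. Cut through the middle of the segments on either side of one joint, and leave both ends unsealed. Brisk opening now favors elasticity.
5. Where the joint still opens, divide the ventral membrane without harming the dorsal hinge. If opening stops, that membrane is probably your spring.

Steps 3 and 4 matter most. Until they are done, report passive extension independent of trunk pressure, with local pressure as the likely cause. If they largely eliminate the movement, write that extension is probably driven mainly by hemolymph pressurized within the leg during flexion.

Support for this interpretation is still limited and qualitative. Dissection causes damage, and a tenfold delay does not mean that fluid supplied nine tenths of the force. To confirm it, measure torque over a range of angles at known pressures. Live animals may also use trunk pressure or push their leg tips against the ground.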